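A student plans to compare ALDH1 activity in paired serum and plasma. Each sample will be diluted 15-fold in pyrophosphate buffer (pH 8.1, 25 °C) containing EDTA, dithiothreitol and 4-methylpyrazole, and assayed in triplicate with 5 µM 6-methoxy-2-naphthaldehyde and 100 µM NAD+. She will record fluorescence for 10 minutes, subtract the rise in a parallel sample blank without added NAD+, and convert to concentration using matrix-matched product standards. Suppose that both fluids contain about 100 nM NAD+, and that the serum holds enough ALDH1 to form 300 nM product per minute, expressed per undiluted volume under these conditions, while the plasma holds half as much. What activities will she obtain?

ALDH1 oxidizes 6-methoxy-2-naphthaldehyde to its fluorescent acid, using one NAD+ for each molecule of product. Subtracting a blank without added NAD+ removes signal changes that do not need the cofactor, while matrix-matched standards correct for differences in fluorescence between serum and plasma.

The blank does contain the sample's own NAD+, so it could support some real ALDH1 activity that would then be subtracted. For this to matter, the concentration would have to be an appreciable fraction of the enzyme's Km for NAD+, which is roughly in the micromolar to tens of micromolar range. After 15-fold dilution, 100 nM becomes about 6.7 nM, or 15,000 times less than in the full assay. Even with a Km as low as 1 µM, the blank would run at under 1% of the full rate. Recycling by other enzymes could only maintain that tiny concentration, so the loss on subtraction is negligible.

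In the cuvette, serum will form 300/15 = 20 nM product per minute, and plasma 10 nM per minute. Over 10 minutes this gives 200 and 100 nM product, consuming only 4% and 2% of the aldehyde, so the traces should be essentially linear.

After multiplying by the dilution factor, she will obtain about 300 nM per minute for serum and 150 nM per minute for plasma (0.30 and 0.15 U/L), recovering the true twofold difference.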